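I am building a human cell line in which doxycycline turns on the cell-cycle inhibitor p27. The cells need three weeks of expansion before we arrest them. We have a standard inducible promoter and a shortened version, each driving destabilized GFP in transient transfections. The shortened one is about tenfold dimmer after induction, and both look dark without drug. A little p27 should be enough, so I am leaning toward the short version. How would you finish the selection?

First measure each promoter's uninduced output in the exact medium used for expansion, with a stable reporter integrated as a single copy. Your present data cannot rank leak, because destabilized GFP hides weak expression and transfection gives variable copy numbers.

Lower induced output does not guarantee a tighter off state, since shortening a promoter can also damage its repression. In budding yeast, truncated GALL is about 50-fold weaker than GAL1 when induced, yet leaks more in raffinose, probably because it breaks a pair of Gal4 sites needed for full Gal80 repression. Your promoters work differently, so their order has to be measured.

1. Place each promoter at the same genomic site, driving the same fluorescent protein without a degron, and verify that there is one copy.
2. Grow the lines to steady state in every medium they will meet before induction, including your actual serum lot. Grow reporter-free cells alongside them.
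3. Measure fluorescence and subtract the reporter-free signal for the matching medium.
4. Calculate leak as corrected uninduced signal divided by the corrected, fully induced signal of the standard promoter. Use that denominator for both candidates, because the cells respond to the amount of premature p27, whatever the promoter's maximum.
5. Now use destabilized GFP to follow induction and shutoff in single cells. Choose the tightest promoter that is sufficiently fast, strong and uniform. If it makes too much protein, try a shorter pulse or destabilized p27.
6. Test the finished p27 line, since a dark reporter does not prove that cells are unaffected. Measure the arrested fraction after expansion and in an undosed control at the final time point, using parental cells as a baseline.

If too many cells arrest early, shorten the expansion or add a second control over p27 activity, such as a drug-regulated degron.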